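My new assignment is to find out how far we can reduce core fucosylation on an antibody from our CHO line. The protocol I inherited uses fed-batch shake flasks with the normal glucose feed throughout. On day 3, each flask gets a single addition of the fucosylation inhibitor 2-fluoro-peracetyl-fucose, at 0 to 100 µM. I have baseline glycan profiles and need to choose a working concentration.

Could the full glucose feed hide an effect? That worry applies to precursors such as L-fucose or galactose, which may fail as boluses yet work when they replace much of the glucose. Reports on that are mixed, so I would compare both regimens for a precursor. Despite its name, though, this compound is an enzyme inhibitor that acts at micromolar levels, and it need not make up any share of the sugar supply. I will keep the bolus series, match solvent across flasks, and choose the lowest concentration that reduces fucosylation enough at acceptable titer.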